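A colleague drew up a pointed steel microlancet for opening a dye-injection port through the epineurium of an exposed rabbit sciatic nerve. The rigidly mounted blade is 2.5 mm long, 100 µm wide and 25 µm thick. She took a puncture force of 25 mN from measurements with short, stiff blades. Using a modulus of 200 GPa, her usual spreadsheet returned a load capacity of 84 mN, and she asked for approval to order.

The blade needs stiffening. That 84 mN assumes a pinned tip (K = 0.7), yet a nerve can roll away and even a sharp point can glance along its sheath. Use fixed-free conditions (K = 2) before applying any margin. With I = wt³/12, the buckling load π²EI/(2L)² is only about 10 mN. Carrying 25 mN takes roughly 34 µm of thickness. Remeasure the force at that thickness, recalculate, and then allow for scatter and machining tolerance. Direct evidence in sciatic nerve is lacking, so watch prototypes for bowing in fresh tissue.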